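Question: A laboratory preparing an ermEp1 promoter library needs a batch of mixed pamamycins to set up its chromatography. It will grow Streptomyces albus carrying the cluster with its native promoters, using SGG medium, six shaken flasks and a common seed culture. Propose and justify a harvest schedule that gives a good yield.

Model answer: Adopting a standard schedule means inheriting a setting, which shortchanges any candidate whose optimum lies elsewhere. In gene prediction, the conventional length of DNA around training genes impairs one program and spares another, for no known reason.

Such a loss requires a mismatch between candidate and setting. Installing ermEp1 derivatives can create one, moving first product from about 12 h to 24 h and extending production by days, so that the usual harvest comes too soon.

This culture, though, retains the native promoters, in the very host and medium where they give maximum product at 36–48 h. The standard schedule applies. Harvest all six flasks within that window, pool them and extract.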